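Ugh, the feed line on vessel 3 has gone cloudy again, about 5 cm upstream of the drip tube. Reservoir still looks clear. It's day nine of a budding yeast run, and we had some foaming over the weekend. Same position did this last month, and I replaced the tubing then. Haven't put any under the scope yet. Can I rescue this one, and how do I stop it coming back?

That's most likely your own yeast growing back up the line after foam wet the drip tube. With a clear reservoir, the run is probably rescuable.

Clamp the line near the vessel, stop the feed, and freeze a culture sample. Aseptically replace everything from well upstream of the cloudiness, including the drip tube if possible, without flushing anything into the vessel. Then scope and plate the cloudy section, culture and reservoir:

- If the line holds only your yeast, carry on, but flag the vessel, since those cells have been consuming nutrient and possibly reseeding it. For evolution or rate measurements, I'd restart from a stock frozen before the foaming.
- If there are foreign organisms in the culture, restart with fresh medium and a sterile assembly.
- If you see only crystals, check the medium for precipitation.

To stop it returning:

- Strip, clean and autoclave the inlet fitting, which may have kept its biofilm last time.
- Raise the drip tip and add a second air break, so medium falls freely without touching a wall.
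- Reduce airflow if you can, or add about 0.01% antifoam to all vessels' feed.
- Replace the exhaust filter, since a wet one builds pressure that can push culture backward.

Since it's the same position twice, compare its liquid level, airflow and pump clamping with a trouble-free neighbor.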